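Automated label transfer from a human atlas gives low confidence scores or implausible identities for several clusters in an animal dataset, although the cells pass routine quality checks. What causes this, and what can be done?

The usual cause is a mismatch between the dataset and the reference, which routine quality checks don't measure. The classifier only sees shared genes and can only offer labels present in the atlas. The main possibilities, likeliest first, are these:

1. Informative genes were lost in orthologue mapping. Matching by symbol drops unnamed genes, and strict one-to-one matching drops many immune and other duplicated genes. Use Ensembl Compara or OrthoFinder, and identify important unnamed markers by protein similarity and neighbouring genes.

2. The atlas lacks the population. Differences in tissue, age, disease or species can force cells into the nearest available label, as with nucleated red cells and thrombocytes in birds and fish. Use a closer reference and allow an unassigned category.

3. The cell type is shared, but its expression has diverged. Broad lineages transfer better than fine subtypes, so assign those first and subcluster within each. For distant species, SAMap or SATURN can accommodate more complex gene relationships.

4. Technical differences are dominating. Nuclei map imperfectly onto whole cells, and doublets, ambient RNA and dissociation stress can all survive standard filters. Match the reference protocol where possible, and check each sample with tools such as scDblFinder and SoupX.

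To tell these apart, take the top 20 to 30 markers of each problem cluster from the original matrix, before conversion to human genes. If many are absent from the transfer features, fix the mapping. A coherent programme found across animals but nowhere in the atlas suggests a missing population, while scores split between related subtypes suggest the labels are too fine. Mixed lineage markers, FOS and heat shock genes, or confinement to one sample suggest a technical cause.

Occasionally a marker is annotated under an unrelated gene's symbol, as mast cell tryptase appears to be under RET in at least one horse annotation. If an expected marker is missing and a surprising name ranks highly, align that gene's protein with the human marker. If it matches, correct the name before orthologue conversion.

If transfer remains poor, annotate manually using several positive and negative markers, keep uncertain labels broad, and confirm any population central to the conclusions by staining or in situ hybridisation. Check the confidently labelled clusters too, since a high score can simply mean there was no competing label.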